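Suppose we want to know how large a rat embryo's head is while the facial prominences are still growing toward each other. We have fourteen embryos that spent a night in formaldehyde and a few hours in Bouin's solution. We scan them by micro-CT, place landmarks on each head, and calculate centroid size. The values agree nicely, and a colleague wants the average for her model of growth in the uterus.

That average is probably far too small, because all fourteen shrank together. In embryonic mouse heads, Bouin's can remove about a quarter of linear size, exceeding the customary 10–20% allowance. So divide by the fraction retained, provisionally 0.735. Centroid size is already linear, so take no cube root. Give her the rounded estimate, the measurement and the factor. Remember that we borrowed this number from day 10.5 mice, and laboratories disagree. Check it by photographing some rat embryos before and after fixation, then dividing mean fixed centroid size by the fresh mean.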